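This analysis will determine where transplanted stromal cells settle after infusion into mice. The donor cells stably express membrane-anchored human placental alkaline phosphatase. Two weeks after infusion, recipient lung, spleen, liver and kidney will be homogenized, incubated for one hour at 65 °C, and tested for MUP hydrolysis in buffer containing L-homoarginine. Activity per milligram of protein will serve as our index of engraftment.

A strong kidney signal will provisionally be assigned to the host. Native renal phosphatase activity can persist through both suppression steps, so converting it directly to engraftment could count cells that are not there. Because this background is poorly characterized, we will measure it in several strain-matched mice infused with cell-free vehicle. Scoring kidney as engrafted requires both activity above those controls and donor reporter detected by section staining or mRNA analysis. Comparably high controls with unstained sections will indicate background. If controls are unavailable, renal engraftment will be recorded as undetermined.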